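When the part we can see changes, the whole can seem to have changed. In young minipigs, the skull remodels while the brain tilts, so labelled sites near the outer edge of a surgical opening can slip beneath bone. Months later, the label appears to have failed, although the opening simply frames different tissue.

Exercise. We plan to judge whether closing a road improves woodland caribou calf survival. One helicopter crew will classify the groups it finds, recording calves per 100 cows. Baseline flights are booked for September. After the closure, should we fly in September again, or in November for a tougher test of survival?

Solution. Each flight is a window on part of a population, and if different members move into view, their arrival passes for real change. The visible groups correspond to the opening, and mothers with calves to the labelled sites. Here, though, the movement may be into view, so November could flatter the closure.

Choose September. Observed ratios can climb through autumn while calves die, possibly because mothers join groups late, so November cannot be assumed tougher. If flights slip, estimate the daily slope from past surveys, allowing for year and herd, and subtract slope × delay. Repeat at both confidence limits, include sampling error, and claim improvement only if it remains.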